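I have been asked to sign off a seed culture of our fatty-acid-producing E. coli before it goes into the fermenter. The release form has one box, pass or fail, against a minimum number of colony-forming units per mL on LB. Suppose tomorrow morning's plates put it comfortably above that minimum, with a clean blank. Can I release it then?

Normally I would count after one night, which can underestimate a producer, since some reportedly keep adding colonies until about day five on plates moved to room temperature. If I were comparing viability between strains, or the count fell short, I would wait for it to stop rising.

But I only need to clear a minimum, and in this case the visible colonies already clear it. Latecomers could only raise the total, so they cannot turn a pass into a failure. On that morning count, I will tick pass and release the seed.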